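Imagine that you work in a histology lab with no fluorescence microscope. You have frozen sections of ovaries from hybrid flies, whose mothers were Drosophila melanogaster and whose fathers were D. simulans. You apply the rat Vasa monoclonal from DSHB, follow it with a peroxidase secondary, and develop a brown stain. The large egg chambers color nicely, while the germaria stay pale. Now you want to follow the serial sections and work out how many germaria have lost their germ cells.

What catches a fly geneticist's eye is that the tissue carries Vasa genes from two species, and your antibody sees the product of just one. It binds melanogaster Vasa and ignores simulans Vasa. In these hybrids, though, the simulans protein can be the only one detectable until after stage 3. So a germarium full of germ cells may stay pale, whether you use peroxidase or fluorescence. And those handsome brown chambers? They are simply old enough to have melanogaster Vasa.

What you must change is the primary antibody. Find one that stains germaria in sections from each parent species, and apply it to your hybrids. Judge development time on hybrid germaria, where the signal may be faint. Then divide the occupied germaria by the total you followed, and check apparent empties with alpha-spectrin for spectrosomes and fusomes. Many will really be empty.

We don't know why the melanogaster protein comes late, or whether it does in every strain. You can check yours by putting the two antibodies on neighboring sections.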